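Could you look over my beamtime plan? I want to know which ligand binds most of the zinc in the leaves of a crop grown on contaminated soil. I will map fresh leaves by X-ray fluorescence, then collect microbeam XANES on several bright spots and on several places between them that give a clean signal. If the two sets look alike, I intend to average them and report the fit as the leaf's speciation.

That average could name the wrong dominant ligand. In zinc-rich spinach, spectra on and off hotspots can look alike, with hotspots resembling zinc histidine while ground leaf is closer to zinc malate. That is a reason to check your crop. Usable points may miss dilute zinc, although grinding or beamline differences could also produce the gap.

Work at one beamline, calibrate against zinc foil, compare successive scans for damage, and fit everything with the same standards. Measure your points and a broad intact area, then grind that tissue and measure it again.

If no mixture of the points reproduces the intact broad spectrum, they have missed a pool, so try counting longer on faint pixels. A change after grinding indicates a preparation artifact, for which the intact broad beam is the first thing to try. Agreement throughout supports treating your points as representative.

Report each point as a local result with its relative zinc loading, and take the leaf's dominant ligand from the bulk spectrum.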